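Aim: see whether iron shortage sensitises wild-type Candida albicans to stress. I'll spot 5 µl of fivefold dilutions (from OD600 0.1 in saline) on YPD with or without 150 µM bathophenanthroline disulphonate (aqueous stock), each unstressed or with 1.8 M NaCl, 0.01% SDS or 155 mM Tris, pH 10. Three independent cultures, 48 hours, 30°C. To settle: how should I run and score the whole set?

The first question is whether bathophenanthroline disulphonate (BPS) does anything besides withhold iron. Its sulphonate groups largely keep it outside cells, making direct toxicity unlikely, and the aqueous stock adds no solvent stress. At three molecules per ferrous ion, 150 µM can bind about 50 µM iron, against roughly 10 to 30 µM in YPD. It can also bind zinc and copper, but these would have to become limiting in rich medium to change the interpretation. Iron shortage is much the likelier effect, and metal add-backs can confirm it.

The stress additives also have side effects. The sodium from BPS and the spotting saline is negligible beside 1.8 M NaCl, and anionic SDS should not sequester the anionic chelator. Tris matters more, since it buffers weakly at pH 10 and YPD will pull the pH down. Alkalinity also reduces iron availability and can encourage filamentation. Matched Tris plates account for these effects, although sensitisation there may reflect a deeper iron shortage and should be reported at the measured plate pH.

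The design can run as planned. All eight plate types should come from one medium batch, with sterile BPS and Tris added after cooling, and be dried equally. Each culture should be spotted on every type as about six dilutions, running from roughly 10,000 cells to a few, and photographed after 48 hours at 30°C. Slow high-salt plates can be read again at 72 hours alongside their controls. The score is the last dilution showing growth, with colony size noted separately and red iron-BPS colour or wrinkling disregarded. For each stress, the dilution steps lost relative to plain YPD are compared with those lost on BPS plus stress relative to BPS alone. A consistent extra loss of at least one step indicates sensitisation, while equal losses indicate none detectable. Restoration by about 100 µM ferrous iron, but not by modest zinc or copper supplements, supports iron as the cause.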